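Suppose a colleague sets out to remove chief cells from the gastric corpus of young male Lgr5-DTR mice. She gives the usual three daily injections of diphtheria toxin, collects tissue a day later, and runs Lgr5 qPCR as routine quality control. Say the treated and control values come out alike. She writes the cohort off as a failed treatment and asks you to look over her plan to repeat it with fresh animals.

She may be about to discard a successful experiment. At this point after dosing, the corpus can have lost its chief cells without any detectable fall in Lgr5 mRNA. Cells left in the gland and isthmus express the gene, so in situ hybridization can remain positive too. The verdict should come from counting cells stained for gastric intrinsic factor (GIF), starting with any fixed tissue she has kept. The whole procedure runs as follows.

1. Give 50 µg/kg toxin intraperitoneally on three successive days, and give controls PBS.
2. Collect stomachs 24 hours after the final injection. GIF begins to come back by day three, so a late harvest can understate the loss.
3. Take matching longitudinal strips of greater curvature, fix them overnight in 4% paraformaldehyde, and embed them in paraffin. Reserve unfixed corpus for RNA.
4. Perform antigen retrieval and incubate overnight with GIF antibody, trying 1:400 first and adjusting as needed.
5. With treatment concealed, count positive cells in glands cut vertically. Calculate each animal's depletion as 1 − (GIF+ cells per gland ÷ control mean).
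6. Examine H&E sections to establish that the cells have disappeared along with their marker.

The behavior of Lgr5 mRNA varies between laboratories, so she should line up GIF, H&E and qPCR for at least three treated and three control animals. If transcript and cells fall together, she can keep qPCR as supporting evidence. If the chief cells are still there, it is time to review genotype, toxin, dosing and timing. If they are missing and Lgr5 is unchanged, she should record the ablation as successful and keep the cohort.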